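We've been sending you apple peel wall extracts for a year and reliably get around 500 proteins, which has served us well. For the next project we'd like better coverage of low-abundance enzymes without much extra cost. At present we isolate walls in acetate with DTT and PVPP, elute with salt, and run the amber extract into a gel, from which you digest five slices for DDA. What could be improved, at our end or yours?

The best value is probably to replace the five gel slices and DDA with a single bead-based digest measured by DIA. DIA samples weak peptides more consistently, and one or two injections instead of five should free up money for replicates. I'd also tackle the amber color, which suggests some phenolic oxidation and may be costing you peptides even though the method works.

At your end, I'd try these changes:

- Add fresh 10 mM ascorbate and 5 mM sodium metabisulfite to the grinding buffer and first washes. Alternatively, since DTT is weak in acid, try 10 mM TCEP with 20 mM DTT and your PVPP, readjusting the pH before grinding. TCEP stays active in acid, though it may not improve coverage when extracts are only amber. Freeze peel in liquid nitrogen as you cut it, with as little flesh as possible.
- If intracellular proteins take up much of the signal in your old results, grind more finely and wash the walls more thoroughly.
- If you use only one salt, try 0.2 M calcium chloride followed by 2 M lithium chloride, pooling them to avoid extra runs.

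At our end, these are the options worth testing:

- We could digest 10 to 20 µg with trypsin and Lys-C after SP3 bead cleanup. Your gel currently removes pectin and pigment, so if the extract is viscous or the beads handle badly, a short gel run cut as one band is the better route.
- We could use a 90 to 120 minute DIA gradient and search against a predicted library from a current apple proteome, which needs no extra library runs.
- If you already know which enzymes matter, targeted PRM is the better choice for measuring a few dozen sensitively, though it takes some setup.

Before switching, split one batch of peel between your current and revised preparations, and send about 50 µg of each. Running both by DIA, plus the current extract by the usual five slices, would show which change helps. Judge them by the wall enzymes detected with at least two peptides, since a higher total can simply mean more cytoplasmic proteins.

Send your enzyme wish list with the pilot, and keep the old workflow for anything that must be compared directly with last year's data.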